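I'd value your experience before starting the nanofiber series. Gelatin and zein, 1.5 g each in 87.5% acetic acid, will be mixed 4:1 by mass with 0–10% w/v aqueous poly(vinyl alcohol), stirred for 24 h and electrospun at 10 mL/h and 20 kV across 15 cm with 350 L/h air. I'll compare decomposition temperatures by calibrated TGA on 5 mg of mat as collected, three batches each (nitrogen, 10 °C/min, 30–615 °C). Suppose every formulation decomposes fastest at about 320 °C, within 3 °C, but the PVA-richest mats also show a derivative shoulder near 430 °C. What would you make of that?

I'd read the shoulder as PVA's own second decomposition step, and conclude that adding PVA leaves the main decomposition temperature essentially unchanged.

Under nitrogen, PVA first eliminates water and residual acetate groups at roughly 250–350 °C, which would be buried under the gelatin and zein peak. The polyene left behind then breaks down at roughly 400–470 °C, right where your shoulder sits. The PVA solution is only a fifth of the mix, giving at most about 2% PVA in the spinning liquid, so it makes sense that protein sets the main peak and only the richest mats show the extra step.

Could leftover solvent matter, since you're spinning fast and testing the mats as collected? Water and acetic acid mostly leave below about 150 °C, so they would alter the early mass loss without producing anything at 430 °C. And a 3 °C spread is about what I'd expect between batches.

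I'd report a common maximum near 320 °C, with the shoulder as a sign that PVA made it into the mats.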